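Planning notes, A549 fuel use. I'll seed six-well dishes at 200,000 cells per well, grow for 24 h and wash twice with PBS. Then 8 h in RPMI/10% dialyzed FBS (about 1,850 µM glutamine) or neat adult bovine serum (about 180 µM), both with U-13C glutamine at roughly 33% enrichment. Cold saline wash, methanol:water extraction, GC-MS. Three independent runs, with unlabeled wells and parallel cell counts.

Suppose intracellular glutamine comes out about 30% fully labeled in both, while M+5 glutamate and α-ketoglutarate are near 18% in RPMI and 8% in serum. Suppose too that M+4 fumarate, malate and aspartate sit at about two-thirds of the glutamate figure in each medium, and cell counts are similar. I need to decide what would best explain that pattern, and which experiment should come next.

Your glutamine enrichment shows that tracer reaches the intracellular pool equally well in both media. Normalizing to it, M+5 glutamate and α-ketoglutarate are about 60% in RPMI and 27% in serum. The further dilution into fumarate, malate and aspartate is the same in both, so the main difference arises where glutamine carbon enters the glutamate and α-ketoglutarate pool.

I did consider whether the serum cells simply label more slowly and haven't plateaued by 8 h. To reach only 8% on the way to 18%, glutamate would need a labeling half-time of roughly nine hours. In growing A549 cells, that pool should turn over within a few hours at most, and your precursor is already near the medium's enrichment. The matching downstream ratios also give no hint of a lag. Slower labeling could shave a little off the serum figure, but is unlikely to explain a twofold gap.

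The best explanation is that glutamine supplies a smaller share of TCA carbon in serum, with more coming from unlabeled sources such as glucose or other amino acids. Similar counts argue against gross toxicity, although 8 h says little about growth rate. The tenfold difference in glutamine concentration is the obvious candidate cause, but these data can't separate it from other differences between the media.

I would next repeat the tracing in serum raised to about 1,850 µM glutamine and RPMI lowered to about 180 µM, holding enrichment constant. If labeling follows concentration, you have your answer. In the same run, include serum supplemented with RPMI levels of amino acids, and serum with cystine alone at about 200 µM. Cystine is my leading alternative because it is abundant in RPMI and scarce in stored serum, and its import through xCT exports glutamate, pulling more glutamine through glutaminase.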